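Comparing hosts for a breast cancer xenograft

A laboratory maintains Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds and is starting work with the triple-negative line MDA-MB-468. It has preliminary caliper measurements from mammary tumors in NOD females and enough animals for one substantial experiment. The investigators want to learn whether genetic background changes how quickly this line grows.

Most people would implant every mouse in the mammary fat pad, the natural site. Yet strains that look alike there can differ clearly under the skin. Moving everything to the flank creates another blind spot, since the effect of a host stromal gene such as integrin α11 can be detectable only in the fat pad. Evidence for both patterns is limited to another breast line, so pilot both sites to establish timing and variance.

Then cross strain with site. Randomly assign age-matched females of each background to flank or fourth fat pad. Begin with 2.5 million cells in 100 µL of phosphate-buffered saline, adding Matrigel only if engraftment demands it, because matrix might obscure stromal differences. Record length × width²/2, and compare tumors before they pass roughly 500 mm³, when ulceration and necrosis interfere.

Analyze log volume with strain, site, time and their interactions, treating mouse as random. Test the strain-by-site term and present strain ratios with confidence intervals separately by site. NOD versus C57BL/6 in the flank checks whether the assay can reveal a host effect. Any null applies only where it was measured.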